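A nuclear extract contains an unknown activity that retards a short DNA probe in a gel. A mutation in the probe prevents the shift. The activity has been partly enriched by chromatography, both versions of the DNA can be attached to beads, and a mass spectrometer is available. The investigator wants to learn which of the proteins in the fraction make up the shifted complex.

Start with what reaches an eluate. Suppose a sample holds an amount F of factor and B of a sticky protein. Wild-type beads capture a fraction w of the factor, mutant beads capture a smaller fraction m, and either captures a fraction s of the sticky protein.

One parallel pull-down gives wF + sB and mF + sB. Sticky proteins are numerous and abundant, so they dominate both lists. Since m is rarely zero, rejecting everything seen in the control can also reject the factor.

Now transfer each supernatant to fresh beads of the opposite type. Assuming constant capture fractions, the second eluates contain these amounts:

- Mutant followed by wild-type gives w(1 − m)F + s(1 − s)B.
- Wild-type followed by mutant gives m(1 − w)F + s(1 − s)B.

Background stays matched, and the stickiest proteins fall most. With small m, the experimental yield barely changes. With w near one, the factor nearly vanishes from the control.

The procedure follows from this.

1. Use prefractionated extract from the most active source, at gel-shift salt, with poly(dI-dC) titrated from about 15 µg/mL.
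2. Prepare two equally loaded portions of each bead type. Give each type half the extract for about an hour in the cold.
3. Assay the supernatants. Activity should persist after mutant beads and mostly disappear after wild-type beads. If depletion is weak, add beads or repeat in both halves.
4. Incubate each supernatant with fresh beads of the other type.
5. Wash identically, elute with salt steps up to 1 M KCl, and submit the active wild-type fraction with its inactive control.
6. Because background persists, rank by spectral counts and distinct peptides. Test translated candidates alone and combined for the native shift and competition pattern, and confirm by antibody supershift.

The argument fails if m is large or the factor decays over two incubations. Practical evidence is thin, so verify both assumptions by gel shift.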